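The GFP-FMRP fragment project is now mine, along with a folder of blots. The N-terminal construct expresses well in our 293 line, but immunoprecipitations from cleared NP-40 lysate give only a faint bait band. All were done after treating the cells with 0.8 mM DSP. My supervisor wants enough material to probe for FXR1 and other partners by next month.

The natural first move is more antibody, or perhaps 0.4 and 0.2 mM DSP. Neither is likely to help if crosslinked FMRP-RNA assemblies are being spun out beforehand. Keeping this bait in solution can take around a hundred times less reagent.

I'll try 10 µM for half an hour at room temperature, bracketed by doses from 0.5 to 100 µM and a DMSO control. The evidence behind that range is narrow, so I'll blot the pellets too. My working dose will be the highest that leaves the insoluble share at baseline.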